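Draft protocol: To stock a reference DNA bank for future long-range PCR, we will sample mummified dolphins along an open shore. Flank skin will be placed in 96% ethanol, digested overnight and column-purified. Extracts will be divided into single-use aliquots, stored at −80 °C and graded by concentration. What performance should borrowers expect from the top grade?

Comments: Repeated thawing, the usual worry for a bank, is ruled out by the single-use aliquots. However, the grade measures abundance in material from an exposed surface, whereas its users need unbroken molecules. Environmental damage can shorten molecules long before it makes them scarce.

Here the skin has probably been harmed by sunlight, and a long PCR needs template that is continuous between its primers. Borrowers could see top-grade extracts fail and wrongly blame their assays.

Muscle frozen from mummified dolphins can retain longer DNA, even though skin yields more. This does not hold in every laboratory's hands, so build in a comparison:

1. Alongside the skin, cut deep muscle from below and behind the dorsal fin.
2. Take enough for several extractions, since yields can be very low.
3. Bag the muscle and freeze it at −20 °C without ethanol.
4. Examine both extracts by electrophoresis and grade them by integrity, listing concentration separately.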